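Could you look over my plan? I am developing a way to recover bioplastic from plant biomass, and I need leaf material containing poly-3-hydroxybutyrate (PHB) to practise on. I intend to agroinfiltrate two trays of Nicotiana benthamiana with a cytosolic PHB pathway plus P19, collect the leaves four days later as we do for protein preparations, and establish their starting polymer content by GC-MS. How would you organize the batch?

Book the growth space for longer. Cytosolic PHB accumulates slowly, so leaves picked at the protein peak on days 3–5 may contain nothing you can measure. Mark the infiltrated areas on day 0, treat them again on day 5 with an identical mixture from fresh cultures, and collect on day 13. Record any injury, but do not pick early just for fear of toxicity. Before trying recovery, verify that PHB exceeds pathway-free controls and your quantification limit. A shorter schedule might work, but confirm that on a few plants first.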